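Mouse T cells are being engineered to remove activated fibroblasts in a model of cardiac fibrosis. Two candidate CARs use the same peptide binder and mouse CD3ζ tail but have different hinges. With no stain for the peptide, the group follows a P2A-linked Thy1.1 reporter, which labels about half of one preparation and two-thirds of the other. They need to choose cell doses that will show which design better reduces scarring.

The receptor delivered to a mouse is the product of cell number, reporter-positive fraction p, and receptor per positive cell r. Dosing by Thy1.1 controls the first two factors and assumes that r is equal. However, reporter and CAR part company during translation. One design can accumulate Thy1.1 with almost no CAR, and persistent scarring would then say little about its hinge.

To recover r, use the domain both receptors share. Before dosing, run equal lysate protein on a reducing gel and blot with an antibody recognizing the mouse CD3ζ cytoplasmic region. The CAR is the band above endogenous CD3ζ, about 16 kDa, that untransduced cells lack. Its unsaturated intensity B, divided by loading-control intensity L, averages over all cells. Thus B/L is proportional to pr, and r is proportional to B/(Lp).

This approximate measure of total protein has no validated cutoff and cannot confirm surface display. Similar values support dosing by Thy1.1. If one is near zero, injecting more cells leaves r unchanged. Sequence that vector, test it without the reporter, and compare the designs in a shared format in which both express.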